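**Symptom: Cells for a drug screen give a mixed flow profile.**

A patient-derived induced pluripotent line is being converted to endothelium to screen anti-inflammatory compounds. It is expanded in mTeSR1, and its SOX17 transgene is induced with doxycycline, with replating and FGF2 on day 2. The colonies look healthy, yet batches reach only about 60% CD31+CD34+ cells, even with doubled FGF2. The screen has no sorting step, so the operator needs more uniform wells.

The telling detail is that the line goes into induction straight from mTeSR1. The medium in which stem cells have been growing can affect how completely they convert, even when the colonies look healthy. Several passages in albumin-free E8 may lift purity from around 60% to around 90%. Extra FGF2 is unlikely to do this, because its benefit levels off near 25 ng/mL.

**Remedy**

1. Thaw with overnight Y-27632, letting the cells recover in mTeSR1 if needed.
2. Move one culture into E8 for multiple passages before converting or banking it. Three is a reasonable start, although no minimum is known. Keep a sister culture in mTeSR1.
3. On day 0, switch both to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Induce for at least four to five days.
4. On day 2, dissociate and replate at lower density. Supply 25–50 ng/mL FGF2 from then until harvest. Include wells without doxycycline and wells without FGF2.
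5. Measure CD31/CD34 co-staining and VE-cadherin on days 5–8, comparing the cultures on matching days. Always include CD31, because the other two markers can appear in incompletely converted cells.
6. If the E8 culture is purer, bank the adapted stem cells and adopt the best harvest day.
7. If the screen needs longer culture, use EGM-2 with SB431542. Expect CD34 to fade while CD31 and VE-cadherin persist.
8. Before screening, confirm acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

**Caution**

Support for the E8 advantage is limited to one embryonic line in one laboratory, and some lines may convert well without it. The sister culture will show whether this patient's line benefits. Albumin is only a suspected cause, since the media differ in other ingredients too.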